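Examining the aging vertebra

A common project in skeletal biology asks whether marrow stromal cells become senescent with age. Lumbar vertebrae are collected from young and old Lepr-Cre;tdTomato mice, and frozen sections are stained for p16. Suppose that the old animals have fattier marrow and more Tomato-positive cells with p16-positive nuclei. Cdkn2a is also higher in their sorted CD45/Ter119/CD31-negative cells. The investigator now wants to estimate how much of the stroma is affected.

The estimate requires separating stroma from its descendants. Stromal cells that become adipocytes keep expressing Tomato, and their flattened nuclei are easily mistaken for stromal nuclei. After repeated marrow injury, adipocytes carry most of the lineage's p16 and SA-β-gal signal. That evidence is limited to one mouse model, so the proportions in aging must be measured. The qPCR cannot supply them, because the sorted fraction is mixed and has lost most mature adipocytes.

1. Stain p16 together with perilipin and LepR antibodies, and trace each positive nucleus to its cell in a z-stack.
2. Classify Tomato-positive cells as adipocytes, perilipin-negative LepR-positive stroma, or other.
3. For each class in each mouse, count total cells (N) and p16-positive cells (P) per marrow area.
4. Calculate each class's share of the signal, P/ΣP, and its positive rate, P/N.
5. Compare N and P/N between ages, within each sex.

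More adipocytes at an unchanged rate indicates altered composition. A claim of increased stromal senescence requires, at minimum, a higher rate within the stroma itself.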